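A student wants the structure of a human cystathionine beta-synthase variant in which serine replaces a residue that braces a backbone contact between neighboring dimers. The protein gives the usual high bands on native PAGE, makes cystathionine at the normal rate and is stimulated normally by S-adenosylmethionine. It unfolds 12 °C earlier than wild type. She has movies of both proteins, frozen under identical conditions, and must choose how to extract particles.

Begin by blob-picking free dimers, with no helical symmetry. This choice follows from what produces each measurement.

1. The measured rate is roughly v = f × v(filament) + (1 − f) × v(dimer), where f is the fraction of subunits in filaments and rates are per subunit. When the two rates are similar, f nearly cancels. Dimers also respond to activator, so stimulation cannot establish f either.
2. A gel band requires only that an oligomer survive in the gel. It does not establish long filaments after vitrification.
3. A long filament requires the same contact to hold many times in succession. Weakening that contact can therefore shorten it drastically, and this substitution affects one.
4. Here ΔTm, variant minus wild type, is −12 °C. That fits lost contacts, although it also fits a less stable domain.

The reassuring observations thus say little about filaments, while the other two warn against relying on tracing. Use a box 1.5–2 times the dimer's longest dimension, and pick again at tetramer size. This reasoning has only preliminary imaging support and cannot predict proportions. Compare micrographs and reference-free classes with wild type, and add tracing if filaments are present.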